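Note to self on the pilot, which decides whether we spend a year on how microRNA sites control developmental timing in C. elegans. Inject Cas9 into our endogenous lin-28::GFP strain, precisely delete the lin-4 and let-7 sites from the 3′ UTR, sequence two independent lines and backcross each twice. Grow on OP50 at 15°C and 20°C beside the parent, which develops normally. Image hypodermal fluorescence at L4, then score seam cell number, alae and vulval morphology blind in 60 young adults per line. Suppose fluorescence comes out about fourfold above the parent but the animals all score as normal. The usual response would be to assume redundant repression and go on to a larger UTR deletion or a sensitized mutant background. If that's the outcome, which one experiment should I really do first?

A failed edit or a stray background mutation would be a poor explanation, given two sequenced, backcrossed lines that agree. Sixty animals per line could miss a rare defect, but hardly a substantial one, and seam cell number and adult alae are appropriate readouts for retarded development. Using two temperatures also makes an overlooked conditional phenotype less likely.

Redundant repression remains possible, but a fourfold rise at L4 would show that whatever repression remains has not kept the signal at its normal level. That rise could be too small in absolute terms, or come too late to alter the earlier seam cell decisions. Downstream buffering could also absorb it. Yet pursuing any of these explanations takes for granted that the extra fluorescence represents extra, fully active LIN-28, and every animal in the pilot makes only the GFP fusion.

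The normal parent seems to settle that point, since severe loss of lin-28 function causes precocious development. However, it shows only that the fusion supplies enough activity for its normal early role. A partly impaired protein could meet that requirement and still fail to delay development when expressed late. Both edited lines would share this weakness, as would a larger deletion or a sensitized cross built from them. A year of consistent results could then describe the tag. A western blot could reveal free GFP, but could not establish the activity of the intact fusion, whereas an untagged comparison tests the concern directly and can probably reuse the same editing reagents.

The first experiment should therefore be to make the identical deletion in untagged wild-type animals and score them blind beside the tagged deletion lines and both parents under the same conditions. Retarded development only in the untagged mutants would indicate masking by the tag, while normal development in both would justify pursuing redundancy or buffering. Interference by the tag is only a risk, but confidence is high that it is the one to test before committing the year.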